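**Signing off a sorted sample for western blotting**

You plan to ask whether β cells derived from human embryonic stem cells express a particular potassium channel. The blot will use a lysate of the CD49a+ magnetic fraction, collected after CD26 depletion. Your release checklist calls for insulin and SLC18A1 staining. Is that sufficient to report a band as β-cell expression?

No, because that stain leaves δ cells unidentified. They can form about a sixth of this fraction, as shown for one line and protocol, and could supply your band. Reports from different labs disagree, so examine your preparation first. Stain pre-sort and post-sort cells for insulin, somatostatin and nuclei, and score several hundred for somatostatin without insulin. If sorting makes an evident δ population rare, keep your checklist. If many remain, give their proportion, label the lysate β-enriched and co-stain the channel with each hormone before assigning the band.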